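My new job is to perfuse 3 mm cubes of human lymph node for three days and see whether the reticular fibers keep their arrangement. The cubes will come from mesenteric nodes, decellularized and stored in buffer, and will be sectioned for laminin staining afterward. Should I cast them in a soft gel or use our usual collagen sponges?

Lymph node under flow makes me think of washout, since a stream tends to take along whatever is lying loose. Living tonsil loses lymphocytes between sponges, probably for that reason, and its viability drops, so living nodes may well do the same. For a CAR T assay I would use 0.5% agarose, which retains the residents while still admitting a few effectors.

But that problem needs cells that can leave or die, and these cubes will have had theirs removed. What remains is a connected network of matrix, which is all I am examining. A gel would have no lymphocytes to retain and no viability to protect. I will mount the cubes between sponges and perfuse as usual.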